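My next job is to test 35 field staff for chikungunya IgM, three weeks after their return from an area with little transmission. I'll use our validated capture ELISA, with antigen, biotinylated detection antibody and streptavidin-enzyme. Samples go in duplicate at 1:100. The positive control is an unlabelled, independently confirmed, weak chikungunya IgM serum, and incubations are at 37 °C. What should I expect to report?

Probably a plate of negatives, which is also what a dead assay produces. That becomes a trap when the control can give signal without some step that the samples require. Biotinylated IgM controls do this: they bind streptavidin directly, so they pass while failed antigen or detection antibody turns every patient negative.

Could mine do that? It has no biotin of its own. To give colour, it must be captured, bind antigen, and collect detection antibody and enzyme, exactly like a sample. A broken link would take it down too, and being weak, it should also expose a substantial partial loss.

I'll run the plate as planned. If that serum reads positive and the usual criteria are met, I'll report the negative samples as having no detectable chikungunya IgM.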